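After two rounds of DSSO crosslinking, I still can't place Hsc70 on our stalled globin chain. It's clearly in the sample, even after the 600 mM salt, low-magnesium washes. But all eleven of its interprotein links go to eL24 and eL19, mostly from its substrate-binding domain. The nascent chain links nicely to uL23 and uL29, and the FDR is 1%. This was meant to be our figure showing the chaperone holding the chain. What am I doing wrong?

Probably nothing in the crosslinking. Your data suggest that Hsc70 is binding eL24 and eL19 themselves. Both have long extensions that contact the small subunit, and high salt with low magnesium can strip off the 40S, probably exposing these as chaperone substrates. That fits the links from the substrate-binding domain, while the uL23 and uL29 links show that the chain is detectable. A third identical round is unlikely to help.

First, map the linked residues onto an 80S structure, looking for clustering on those extensions, and run a sucrose gradient to see whether Hsc70 travels with free 60S. Check your MS data for depleted 40S proteins and for eIF6, which binds free 60S. The decisive control is ribosomes without the chain, taken through the same washes. Similar Hsc70 per ribosome would mean that binding is chain independent. Constant occupancy across chain lengths would point the same way.

For the next prep, use about 100 to 150 mM potassium acetate and 5 to 10 mM magnesium acetate in HEPES, deplete ATP with apyrase at lysis to preserve client binding, and crosslink before any stringent wash. Check that a hydrophobic stretch with nearby lysines has emerged, allowing 30 to 40 residues for the tunnel.

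If Hsc70 proves chain dependent but still won't link, DSSO may simply lack suitable lysines. Try a longer chain, sulfo-SDA or a site-specific photocrosslinker. For now, these data don't support a figure showing Hsc70 holding the chain, though it may still do so in cells.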